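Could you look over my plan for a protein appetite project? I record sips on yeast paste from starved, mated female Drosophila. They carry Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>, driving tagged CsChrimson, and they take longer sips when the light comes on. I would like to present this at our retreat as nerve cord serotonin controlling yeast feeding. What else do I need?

The usual reading treats this genotype as cord-only, but it can retain a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons. The SEL cells appear sugar-responsive by position. That evidence comes from males on sucrose, but light will activate any labeled cells whatever the food. Image the effector with serotonin co-staining in several of your females, counting both clusters. Unless they are unlabeled, attribute the longer sips to cord, SEL and PLP neurons jointly. Credit the cord alone only after removing the brain expression, confirming its absence and reproducing the effect.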